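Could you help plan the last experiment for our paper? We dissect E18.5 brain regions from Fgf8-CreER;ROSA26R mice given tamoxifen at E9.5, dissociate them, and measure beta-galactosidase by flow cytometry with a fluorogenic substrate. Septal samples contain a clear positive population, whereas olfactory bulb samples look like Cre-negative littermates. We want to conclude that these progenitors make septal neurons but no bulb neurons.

Your cytometer shares a limitation with stained sections: descendants register only if the reporter recombined and remains expressed.

Tackle timing first. In this lineage, dosing at E9.5 instead of E8.5 can sharply reduce bulb labeling, so compare those days. Confirm early progenitor Cre activity and remove any neomycin cassette left in the driver. ROSA26R is capable of labeling the bulb and most adult forebrain neurons.

If the bulb remains negative, set up a parallel cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Hold tamoxifen, harvest age and dissection boundaries constant, and inspect matched sections too. Retain ROSA26R for progenitors, where Tau is silent. Bulb neurons detected solely with Tau would indicate a reporter false negative. Verify surprising signal using uninjected controls and Cre in situ hybridization.

This cross is worthwhile because some Fgf8-CreER and Fgf17-CreER neurons seem to escape ROSA26R labeling even at your harvest age. The reason is unknown, support is only qualitative and findings differ across labs, so test it in your hands. Until then, describe a bulb contribution as undetected with this driver, schedule and reporter.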